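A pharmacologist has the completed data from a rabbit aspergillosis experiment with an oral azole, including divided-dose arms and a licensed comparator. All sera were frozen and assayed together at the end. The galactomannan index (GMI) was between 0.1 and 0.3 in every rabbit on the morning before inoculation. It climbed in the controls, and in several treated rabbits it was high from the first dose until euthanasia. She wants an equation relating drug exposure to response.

Most people would first fit a sigmoid curve to all the animals, and here that is correct.

A GMI reading reflects infection plus any background already present. Trouble arises when a rabbit is persistently positive before infection, because it then looks like a failure whatever the drug does. That is the reason to read baselines while animals can still be replaced. Here every rabbit began below 0.5. The high profiles developed after inoculation, so they belong in the analysis, with no subtraction or exclusion.

The model follows from how the readings arose.

1. Doses produce concentrations, which differ among rabbits because absorption and clearance differ. Fit a pharmacokinetic model to obtain each animal's concentration curve.

2. Growing fungus releases antigen, the drug suppresses that growth, and the body clears the antigen. Link a model of these processes to the concentrations, and estimate each rabbit's final GMI and area under the GMI curve.

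3. Suppression may depend on total exposure, peak concentration, or time above a threshold. Use the divided-dose arms to choose the measure that best explains response, and call it X.

4. The effect is zero without drug and must level off at high exposure. Let f be the fraction of maximal effect, and assume f/(1 − f) = (X/X50)^H, where X50 is the half-maximal exposure and H is the slope. Rearranging gives f = X^H/(X50^H + X^H).

5. The response is the untreated value E0 minus that fraction of the maximal reduction Emax. Thus E = E0 − Emax × X^H/(X50^H + X^H). Fit this to both response measures and inspect the residuals.

6. Let R be the reduction achieved by the comparator at human exposures. Provided R is below Emax, the matching exposure is X = X50 × [R/(Emax − R)]^(1/H).

She can report that exposure, with its uncertainty, from the full data set.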